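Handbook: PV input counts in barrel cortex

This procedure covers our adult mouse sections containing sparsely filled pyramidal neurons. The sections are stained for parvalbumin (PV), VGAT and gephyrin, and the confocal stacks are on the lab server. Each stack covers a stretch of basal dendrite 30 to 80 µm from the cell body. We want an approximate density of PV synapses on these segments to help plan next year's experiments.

Use the usual gephyrin criterion. It misleads when somata are compared with dendrites, because gephyrin is undetectable at roughly a fifth to a third of somatic PV synapses but only about a tenth of dendritic ones. That comparison calls for a GABA-A receptor marker. These stacks cover only dendrites, so the existing stain serves.

1. Segment each filled dendrite in 3D and measure its length, because projections shorten branches and create false overlaps.
2. Set size and intensity thresholds against background, so that noise is not counted as puncta.
3. Find PV boutons that touch the dendrite and contain VGAT, since a passing axon can touch without forming a synapse.
4. Count those apposed to a gephyrin punctum in the filled dendrite, which helps exclude synapses on neighbors.
5. Shift the gephyrin channel and recount to estimate chance matches, then subtract them.
6. Repeat with somewhat different thresholds to confirm that the estimate is stable.
7. Report synapses per micrometer, noting the modest undercount, which is acceptable for planning.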